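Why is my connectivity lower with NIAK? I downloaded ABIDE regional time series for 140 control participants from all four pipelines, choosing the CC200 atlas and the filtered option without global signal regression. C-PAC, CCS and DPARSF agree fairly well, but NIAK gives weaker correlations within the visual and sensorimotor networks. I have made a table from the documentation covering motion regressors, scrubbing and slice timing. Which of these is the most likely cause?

Your table lists what was meant to happen. ABIDE's "filtered" NIAK series equal its unfiltered ones, whereas the other three pipelines really are band-passed, so your comparison mixes pipeline with filtering. Confirm this on your own copy, since releases can differ.

1. Download the unfiltered variants too. For every participant and pipeline, compute max(abs(filtered − unfiltered)). Zero means the option did nothing.
2. Plot power spectra using each site's repetition time. A band-passed series loses most of its power above 0.1 Hz. The low end is a poor guide, because drift removal also suppresses it.
3. Compare unfiltered variants throughout, or apply one filter yourself to all four unfiltered sets.
4. Convert correlations with z = arctanh(r), and calculate each participant's pipeline gap per network before and after matching. The change estimates what the mismatch contributed.

Expect filtering to account for a few hundredths in z, although that guide rests on one release. A large gap will probably mostly survive. Report the mismatch and its contribution first, and call the entries in your table untested until you have varied them individually.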